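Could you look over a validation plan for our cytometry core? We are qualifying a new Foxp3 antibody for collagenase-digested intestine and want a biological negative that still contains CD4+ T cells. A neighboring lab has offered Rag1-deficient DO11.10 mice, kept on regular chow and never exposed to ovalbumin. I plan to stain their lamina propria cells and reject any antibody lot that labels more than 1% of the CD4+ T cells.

Intestinal Foxp3+ frequencies in these mice can exceed the wild-type 10–30%, even though Tregs are essentially absent from thymus and scarce in spleen. Your rule could reject good antibody.

Use their thymocytes, digested identically, as the biological negative, and add a fluorescence-minus-one gut control. Because colonies give conflicting results, first test each tissue with an established antibody, then compare new lots on the same suspensions. Recheck whenever the diet changes, since purified casein food only reduces this background. Helios, Neuropilin-1 and DNA demethylation can all match thymic Tregs, so they would not indicate wild-type contamination.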